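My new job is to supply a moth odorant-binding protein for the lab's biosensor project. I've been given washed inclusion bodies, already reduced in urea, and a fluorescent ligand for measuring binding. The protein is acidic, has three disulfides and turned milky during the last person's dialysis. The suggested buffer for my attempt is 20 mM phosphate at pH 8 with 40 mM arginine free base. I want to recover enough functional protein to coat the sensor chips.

Normally I'd adjust the pH last, but this much free base will push the phosphate to around 10 or slightly above. Pulling it down could discard something that helps keep the protein from clumping.

So I'll fix the phosphate at 8, dissolve the arginine, and write down wherever it settles. Half stays there, and half gets HCl back to 8. I can't assume that such a sparsely documented effect applies to a moth protein, so each half gets a small, cold dialysis. Total ligand-binding capacity, measured at one shared pH, will decide where the rest goes.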